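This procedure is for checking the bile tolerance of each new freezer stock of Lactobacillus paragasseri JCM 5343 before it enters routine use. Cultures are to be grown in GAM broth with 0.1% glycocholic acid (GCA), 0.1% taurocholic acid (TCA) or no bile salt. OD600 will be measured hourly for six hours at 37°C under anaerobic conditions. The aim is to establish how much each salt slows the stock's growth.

The detail that matters is that both salts are cholate conjugates, with no glycodeoxycholic acid (GDCA) in the panel. It is 0.1% GDCA that, going by anecdote, gradually solidifies GAM and warrants a preliminary flow test and a starting dose of 0.05%. GCA and TCA both work at 0.1% with this strain and medium over six hours, so the ordinary procedure applies.

1. Prepare both salts at 0.1% in the same batch of GAM. Matching the concentration and medium allows a direct comparison.
2. Keep an uninoculated blank for each condition, so that the broth's own absorbance can be subtracted.
3. Inoculate the test tubes and the salt-free control from one starter culture at the same density, because unequal inocula shift the curves.
4. Incubate anaerobically at 37°C and mix gently before each hourly reading, since settled cells give misleading values. Note any precipitate, which would add to OD600.
5. Confirm that the control has grown, then compare each curve with it. Report both salts at 0.1%, and use the broth results as the stock's tolerance record.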